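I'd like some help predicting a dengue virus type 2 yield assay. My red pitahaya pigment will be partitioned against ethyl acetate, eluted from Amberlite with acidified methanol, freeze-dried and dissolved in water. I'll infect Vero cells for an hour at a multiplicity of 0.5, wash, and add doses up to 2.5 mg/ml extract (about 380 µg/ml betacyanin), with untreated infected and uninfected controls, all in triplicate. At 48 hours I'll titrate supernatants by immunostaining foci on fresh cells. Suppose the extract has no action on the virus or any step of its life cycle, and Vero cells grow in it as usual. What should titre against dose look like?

I first ask what a yield assay relies on. It works best with clean, soluble compounds that leave the cells healthy, leave the medium much as it was and do not disturb the later titration. A concentrated plant pigment needs checking against each of those conditions.

Killing the producer cells would be the obvious way to get a false fall in titre, and 2.5 mg/ml is a substantial dose. But a convincing drop would need considerable cell loss or impairment, and you have specified that Vero cells grow as usual in the extract. That removes this explanation.

Next I wonder about the acidified methanol, because dengue virus loses infectivity in acid. Freeze-drying removes the methanol and most volatile acid, and what remains goes into buffered medium. It would take a shift to roughly pH 6.5 or below to matter much, which fits poorly with normal cell growth and an extract that has no action on the virus. The pigment will mask phenol red, so I would use a meter if I wanted to confirm the pH.

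Could the colour interfere with the readout? It might in a direct absorbance assay, but here I am counting immunostained foci. The supernatant will probably be diluted roughly a hundredfold or more to give countable wells, and water-soluble betacyanin is removed during the medium changes and washes. There should be far too little left to hide or imitate foci.

I therefore expect a flat line of log titre against dose, at the level of the untreated infected control, all the way to 2.5 mg/ml. Points may scatter by roughly two- to threefold without a consistent trend, the uninfected controls should give no foci, and there will be no 50% inhibitory concentration to fit.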